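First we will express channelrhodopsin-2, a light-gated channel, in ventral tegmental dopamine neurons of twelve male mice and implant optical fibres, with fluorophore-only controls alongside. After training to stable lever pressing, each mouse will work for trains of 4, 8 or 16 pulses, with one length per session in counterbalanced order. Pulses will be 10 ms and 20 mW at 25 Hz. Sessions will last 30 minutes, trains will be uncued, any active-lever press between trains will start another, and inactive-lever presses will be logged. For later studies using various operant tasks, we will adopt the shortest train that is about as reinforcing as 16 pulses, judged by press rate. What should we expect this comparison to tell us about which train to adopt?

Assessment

At 25 Hz, trains of 4, 8 and 16 pulses last about 0.16, 0.32 and 0.64 seconds. Longer trains deliver more heat and stray light, but a 25% duty cycle gives an average of 5 mW for under a second at a time, and the fluorophore controls would reveal pressing driven by light alone. Carryover between sessions is spread across lengths by counterbalancing, while general activation should show on the inactive lever. Neither is likely to decide the result.

Channelrhodopsin desensitizes, and dopamine neurons may miss some later pulses, so 16 pulses need not release four times as much dopamine as four. That would be a real property of the train, however, and a legitimate reason to prefer a shorter one.

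The trains also differ in how they pace the animal. Each reward costs one press, and another is available as soon as the train ends. A mouse that waits out the train and takes half a second to press again would make about 53 presses per minute for 16 pulses and 91 for four, with identical eagerness. A mouse maintaining a preferred level of stimulation would also press more for smaller trains. Subtracting train time would not solve this, because at such a low price any adequately rewarding train can sustain nearly maximal pressing, although results on this ceiling differ between labs. Equal rates could therefore conceal very different values, which would emerge once a later task demanded effort or waiting.

This comparison is thus unlikely to identify the right train. There is a substantial risk that four or eight pulses will match or exceed the press rate for 16 while being less reinforcing. The ambiguity is close to certain, though the exact ranking is hard to predict. Before adopting a train, test the same mice on a progressive ratio schedule, where each successive reward costs more presses, and choose the shortest train for which they work about as hard as they do for 16 pulses.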